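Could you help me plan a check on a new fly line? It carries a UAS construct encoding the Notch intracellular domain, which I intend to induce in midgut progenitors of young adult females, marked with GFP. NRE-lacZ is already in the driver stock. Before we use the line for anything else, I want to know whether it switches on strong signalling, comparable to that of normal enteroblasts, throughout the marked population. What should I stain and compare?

Your existing reporter is suitable. NRE-lacZ causes trouble when someone takes a blank stem cell as proof that Notch is off, since midgut stem cells can have weak Notch-dependent expression that it misses. You are asking whether a construct produces strong ectopic activation, which it detects well.

1. Cross the driver stock to the new line and to a matched line lacking the construct. Keep reporter copy number the same.
2. Give both sets of adults the same induction, then dissect and stain them together for β-galactosidase and GFP.
3. Choose settings at which control enteroblasts are clear but unsaturated, and use them throughout.
4. For each gut, score the fraction of GFP-positive cells with strong reporter staining. Controls should contain both bright enteroblasts and blank stem cells.

If strong staining spreads across the marked population, the line does what you need. If it does not, you have not demonstrated strong activation, though weaker effects remain possible. Neither verdict depends on seeing faint stem cell expression, so run the test with NRE-lacZ.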